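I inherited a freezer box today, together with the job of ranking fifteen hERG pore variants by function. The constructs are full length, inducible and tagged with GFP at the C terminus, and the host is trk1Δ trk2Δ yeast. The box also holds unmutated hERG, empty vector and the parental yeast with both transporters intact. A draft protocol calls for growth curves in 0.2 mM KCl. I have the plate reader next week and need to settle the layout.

Growth reports channel function only at a potassium level where the channel makes the difference between growing and stalling. For hERG that level is about 5–10 mM, probably because the very negative yeast membrane keeps it mostly shut. At 0.2 mM I would get flat curves whether my variants worked or not. The parental strain cannot vouch for the medium, since it grows on traces of potassium.

Labs disagree about this rescue, so my first plate will test just unmutated hERG and empty vector, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. I will pregrow in 100 mM, wash thoroughly, and inoculate at OD 0.05 in inducing medium buffered to pH 6.0 without potassium. After four to five days at room temperature, I will fit ln(blank-corrected OD) against time and subtract the vector's slope from hERG's.

I want the biggest reproducible gap just short of where the vector takes off, and I am pencilling in 7.5 mM. The variants can follow there, with both controls, a known inactive allele and 100 mM wells to check their health.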